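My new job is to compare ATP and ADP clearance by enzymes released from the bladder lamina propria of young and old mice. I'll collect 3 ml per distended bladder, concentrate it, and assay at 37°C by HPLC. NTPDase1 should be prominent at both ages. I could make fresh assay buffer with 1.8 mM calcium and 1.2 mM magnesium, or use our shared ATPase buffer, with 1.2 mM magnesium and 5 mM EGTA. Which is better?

Calling these interchangeable would mean letting one enzyme speak for everything the tissue releases. A mixture has no single cofactor preference. Each stage of a pathway can have its own, so a substitution that one member tolerates may change the balance between stages.

NTPDase1 would accept magnesium alone, but I don't know that it handles most of the ADP here. If that activity needs calcium, the shared buffer would flatten it in both groups. I could report that age has no effect on a reaction that I had switched off myself.

In fact, magnesium with EGTA can block ADP hydrolysis in this preparation while making ATP disappear faster, so ADP collects. I couldn't have deduced the acceleration. Calcium may restrain an ATPase, but that is unproven, and the picture from other labs is mixed enough that I should look for myself.

I'll make the buffer with both ions, which is also closer to extracellular fluid. In a pilot, I'll split a tissue-free collection from each age, wash the portions twice into one buffer or the other, and follow 2 µM etheno-ATP and etheno-ADP in separate tubes for an hour. Unless the curves agree for both substrates, I won't treat results from the two buffers as comparable.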